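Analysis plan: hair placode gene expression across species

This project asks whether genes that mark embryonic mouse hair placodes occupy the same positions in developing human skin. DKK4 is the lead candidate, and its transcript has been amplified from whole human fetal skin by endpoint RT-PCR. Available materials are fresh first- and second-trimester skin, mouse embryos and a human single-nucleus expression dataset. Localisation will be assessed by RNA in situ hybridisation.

A quick reading would take a blank human DKK4 slide to mean a failed probe, missing placodes or inactive WNT signalling. However, background staining is the expected result in uncultured human fetal skin, even where placodes express other WNT targets. Endpoint PCR can amplify transcripts too rare to see in sections. We will therefore make a negative result interpretable.

1. We will inspect raw human counts and the fraction of placode nuclei positive for each gene. Enrichment will be scored as average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis). Scores above 1.5 will nominate markers.
2. Native expression will be judged only in uncultured tissue, because culture itself induces DKK4. Sampling will follow placode onset: around week 10 for eyebrow and upper lip, week 12 for scalp and weeks 13–14 for trunk.
3. EDAR, FGF20 or SHH on the same or adjacent sections will identify placodes and demonstrate RNA preservation.
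4. To validate the human probe, we will culture skin on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle controls.
5. Using species-matched probes, we will present four tissues together. We expect strong signal in mouse skin, none detectable in native human skin, weak signal in vehicle explants and a clear increase after stimulation.
6. If stimulated explants stain and confirmed native placodes do not, DKK4 will be reported as below detection. If neither stains, conclusions will wait until the probe and stimulation have been checked.
7. Other candidates will be confirmed individually in stage-matched tissue, since comparing nuclei with whole cells can create apparent species differences.

The evidence behind this expectation is limited, and step 5 checks it in our material. A negative result will not exclude trace or transient expression, establish lack of function, or extend to adult skin or organoids.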